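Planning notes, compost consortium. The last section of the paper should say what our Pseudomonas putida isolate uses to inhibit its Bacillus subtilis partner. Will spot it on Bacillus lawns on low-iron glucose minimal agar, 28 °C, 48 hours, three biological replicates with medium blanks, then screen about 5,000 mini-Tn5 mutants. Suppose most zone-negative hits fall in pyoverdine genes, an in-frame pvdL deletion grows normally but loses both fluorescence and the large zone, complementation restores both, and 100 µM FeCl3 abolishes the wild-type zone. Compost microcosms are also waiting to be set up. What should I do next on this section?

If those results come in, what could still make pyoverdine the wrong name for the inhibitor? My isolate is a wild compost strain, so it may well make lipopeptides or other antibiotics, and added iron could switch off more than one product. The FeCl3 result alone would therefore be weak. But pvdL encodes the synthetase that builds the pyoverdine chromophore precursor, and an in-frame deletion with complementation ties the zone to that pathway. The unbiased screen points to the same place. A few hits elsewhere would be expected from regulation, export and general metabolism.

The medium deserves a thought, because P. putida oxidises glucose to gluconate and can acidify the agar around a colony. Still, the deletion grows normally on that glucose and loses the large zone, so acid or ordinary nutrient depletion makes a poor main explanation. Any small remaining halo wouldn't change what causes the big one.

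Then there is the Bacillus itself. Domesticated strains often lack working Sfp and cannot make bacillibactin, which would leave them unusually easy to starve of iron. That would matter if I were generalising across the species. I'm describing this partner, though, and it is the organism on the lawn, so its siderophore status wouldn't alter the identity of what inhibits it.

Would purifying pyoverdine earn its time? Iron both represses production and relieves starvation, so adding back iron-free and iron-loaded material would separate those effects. More importantly, it would be my first test of the molecule itself. Could pure pyoverdine fail to give a large zone even with all those genetic results in hand? It could, if the real inhibitor were another product that needs PvdL for its synthesis, or pyoverdine signalling for its expression. The screen, deletion and complementation would all track that product equally well. So would the FeCl3 plate, since iron turns off the same pathway. I don't know that such a product exists, but nothing planned excludes it, and naming the compound is the whole purpose of this section.

For now I'll write only that inhibition depends on pvdL and low iron. My next experiment is to put HPLC-checked pyoverdine on the same lawns at the levels my isolate makes, with iron-loaded material and solvent as controls. A comparable zone would justify naming it. A faint one would leave the large zone unexplained, and I would then assay fractions of wild-type and mutant extracts to find where the activity goes.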